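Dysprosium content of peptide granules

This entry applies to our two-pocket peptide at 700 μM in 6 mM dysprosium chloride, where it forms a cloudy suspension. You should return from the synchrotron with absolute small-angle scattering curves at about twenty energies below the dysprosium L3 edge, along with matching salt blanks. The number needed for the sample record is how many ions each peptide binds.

1. Subtract the blanks and solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q, using dysprosium's anomalous corrections f′ and f″. Require I_R ≥ I_C²/I_S to catch unphysical separations.

2. Build lognormal spheres from peptide·Dyₓ (component 1), peptide-free DyCl₃ (component 2) and water. This step matters most. Blanks cannot remove salt concentrated within granules, so a homogeneous peptide–metal sphere can overstate binding roughly tenfold.

3. Convert each volume fraction φ, mass density d and formula mass M to a number density, n = φdN_A/M. With Z electrons per formula, set Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³) and n_Dy = xn₁ + n₂.

4. Fit I_S = Δρ²P, I_C = Δρ·n_Dy·P and I_R = n_Dy²P jointly, because they share the absolute-scale sphere term P.

5. Record x, since n_Dy/n₁ includes salt.

6. Profile chi-squared against x under several plausible density and fraction bounds, because scattering cannot uniquely apportion the metal.

7. Assay washed, redispersed pellets by ICP-OES and ultraviolet absorbance, because the salt phase is only inferred. Prefer this ratio when the profile is flat.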